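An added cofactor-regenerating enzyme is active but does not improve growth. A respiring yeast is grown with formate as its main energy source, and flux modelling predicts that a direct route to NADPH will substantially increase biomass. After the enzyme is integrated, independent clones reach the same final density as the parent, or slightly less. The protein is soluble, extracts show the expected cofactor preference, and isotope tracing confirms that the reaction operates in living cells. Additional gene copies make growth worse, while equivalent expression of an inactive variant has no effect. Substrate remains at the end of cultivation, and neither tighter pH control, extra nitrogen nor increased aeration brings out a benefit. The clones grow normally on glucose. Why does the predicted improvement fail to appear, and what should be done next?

Most likely, reactive oxygen species (ROS) mask the benefit. Formate generates ROS by inhibiting respiration, and excess NADPH can add more, fitting the activity-dependent dosage penalty. Extra NADPH can also lower ROS, so check your strains.

Grow parent and clones with 10 mg/L of the antioxidant butylated hydroxytoluene or solvent alone, measuring ROS with DCFH-DA. If protection lowers ROS and lets the clones beat the treated parent, keep the construct, overexpress cytosolic superoxide dismutase or glutathione reductase, and recheck ROS and growth.

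Alternatively, the enzyme diverts formate from native NADH production, and hence ATP. Leftover formate also suggests that respiratory capacity, carbon assimilation or formate toxicity may set the ceiling.

If ROS is normal, or falls without a gain, measure NADPH/NADP, NADH/NAD, ATP and biomass per formate consumed across a weaker promoter series. Then add a tunable NADPH sink or soluble transhydrogenase. Rescue by both suggests NADPH excess, while rescue only by transhydrogenase suggests lost energy.

Compare strains in a formate-limited chemostat or slow fed-batch, where toxicity is minimal and yield gains can show. If none appears, refit the model with measured uptake and maintenance, and target assimilation.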